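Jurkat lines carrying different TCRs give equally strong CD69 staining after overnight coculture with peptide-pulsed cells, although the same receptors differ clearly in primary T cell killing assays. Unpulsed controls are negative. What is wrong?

Most likely the assay is saturated, through both incubation time and peptide dose. CD69 accumulates towards a plateau, so overnight a weak receptor can catch up with a strong one. It is also a sensitive, low-threshold response, and peptide-pulsed cells can display far more antigen than a natural target does. Your negative controls show that the response depends on peptide, but they cannot tell you whether you are at that ceiling.

Shorten the coculture to about 4 hours, keeping an overnight plate for comparison. Titrate the peptide in tenfold steps from 10 µM to 1 pM, washing the presenting cells after a 90 minute pulse. Use about 50,000 of each cell type per well, in duplicate, and include 4 hours on plate-bound anti-CD3 to check that the lines are equally responsive. Gate on live, TCR-positive Jurkats, record the percentage positive and median fluorescence, and compare EC50 values. If the curves separate early or at lower doses, you have your answer, and can repeat with threefold steps around the midpoints. The best time varies, so if in doubt try 2, 4 and 6 hours and choose one when the strongest line is above background but still rising. Change tips at every dilution, since peptide carryover can flatten the whole curve.

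If the curves still overlap, look at receptor expression. Abundant TCR can compensate for weak binding, particularly in knockout Jurkats, whereas in primary cells the introduced chains compete with endogenous ones for pairing and CD3. Stain both systems for the introduced receptor, then sort the Jurkats to matched, moderate levels. Check CD8 too, if these are class I receptors. Jurkats normally lack it, so adding CD8 alpha and beta makes the comparison with cytotoxic T cells fairer.

The other possibility is that the receptors really have similar peptide sensitivity, and the killing differences reflect recognition of naturally processed antigen or variation between the primary cell preparations. Put the Jurkats on the same unpulsed, antigen-expressing targets used for killing, with an antigen-negative line as a control.

Should CD69 still fail to separate them, rank the receptors in primary cells by killing or CD107a across a peptide titration, using two or three donors and equal numbers of receptor-positive cells.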